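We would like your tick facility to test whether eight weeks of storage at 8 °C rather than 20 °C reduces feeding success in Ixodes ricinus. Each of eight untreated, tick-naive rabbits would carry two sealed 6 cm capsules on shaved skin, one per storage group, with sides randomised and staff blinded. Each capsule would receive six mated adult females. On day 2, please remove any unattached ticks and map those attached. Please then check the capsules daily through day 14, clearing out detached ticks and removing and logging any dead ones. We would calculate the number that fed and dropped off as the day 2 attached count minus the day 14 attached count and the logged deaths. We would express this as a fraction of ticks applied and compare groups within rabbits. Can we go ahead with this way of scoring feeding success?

Your subtraction treats every attached tick that is neither still attached nor logged as dead as having fed, so I am asking how else a tick could leave the count. Escape and grooming would be the obvious routes, but sealed capsules close both. A dead tick could be mistaken for a success if it went unnoticed, but with only six adults on about 28 square centimetres of shaved skin, mapped and checked daily, I would not expect us to miss one.

A live female could also let go before finishing her meal. That would concern me with acaricide treatment or hosts made resistant by earlier infestations, but your rabbits are untreated and naive, and an established female is firmly anchored. Unmated females can stall partway through feeding, but yours are mated. I would therefore expect nearly every live detachment to be an engorged tick.

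Then I wonder whether cold storage could merely slow the ticks and so look like failure. Mated females usually finish in roughly seven to ten days, so even one attaching on day 2 has about two days to spare. Animals this small warm to skin temperature within minutes, and 48 hours is a reasonable opportunity to attach. Any that fail to do so still count against their group, because your denominator is the number applied.

Nor do I see much room for one group to crowd out the other. Twelve females taking something like a millilitre of blood each, over a week or more, make a modest demand on a rabbit with around 150 to 200 millilitres. Differences between hosts are handled by comparing within rabbits, and randomised sides and blinding cover placement and judgement. With 48 ticks per group, I would expect a fall of around 30 percentage points to show and one of 10 to remain uncertain, but that would be true however we counted the successes.

Yes, go ahead with the scoring as written. I am confident that, under these conditions, it will closely match the number that fed and dropped off.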